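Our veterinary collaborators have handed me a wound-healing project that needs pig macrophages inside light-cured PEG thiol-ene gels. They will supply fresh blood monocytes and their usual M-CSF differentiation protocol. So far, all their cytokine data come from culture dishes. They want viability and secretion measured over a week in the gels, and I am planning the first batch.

Cells that tolerate encapsulation as monocytes may tolerate it poorly once they become macrophages. That is why THP-1 cells are best cast first and then given 200 nM PMA for 72 hours. I will therefore try embedding the pig monocytes before starting our collaborators' M-CSF protocol, since maturing them in dishes could cost me viable cells. Even THP-1 results are inconsistent across labs, and the benefit is unestablished for primary cells. Before committing, I will pilot both orders, count survivors on days 1, 3, and 7, and confirm macrophage markers.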